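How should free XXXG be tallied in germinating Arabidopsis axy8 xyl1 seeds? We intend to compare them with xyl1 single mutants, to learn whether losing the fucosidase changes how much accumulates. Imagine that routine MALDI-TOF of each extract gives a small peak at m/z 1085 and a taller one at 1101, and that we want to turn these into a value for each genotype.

Begin with how the ions form. Each MALDI mass is a sugar plus a cation, and XXXG plus sodium gives 1085.338. Exchanging sodium for potassium adds 15.974, giving 1101.312. Keeping sodium and gaining oxygen adds 15.995, giving 1101.333. Germinating seeds of both genotypes yield oxidized XXXG on extraction, and routine TOF cannot split a 0.021 Da gap. Hence 1101 cannot be tallied as unmodified XXXG.

Now remove the cation. A difference in metal vanishes, while a bound oxygen remains, so the [M−H]⁻ ions fall at 1061.341 and 1077.336. To observe them, make a glycanase-free extract in 70% ethanol and run size-exclusion LC (50 mM ammonium formate, 0.1% formic acid) into high-resolution negative-mode MS.

Fragmentation supplies the confirmation. The usual cross-ring loss is 120 Da, but here the departing piece carries the oxygen, so 120 + 16 = 136 and 1077 − 136 = 941.

Lastly, signal equals amount times response, and the two responses may differ, so molar ratios need standards. Integrate each ion separately, divide by sucrose if it is stable, and compare the genotypes one form at a time.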